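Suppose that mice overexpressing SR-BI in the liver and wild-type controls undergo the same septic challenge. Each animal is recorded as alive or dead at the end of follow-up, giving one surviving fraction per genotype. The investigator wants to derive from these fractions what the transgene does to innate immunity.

The usual approach subtracts the fractions, which mixes immune effects with hormonal ones. Adrenal stores come from HDL, so hepatic overexpression can nearly empty them beforehand and restrict septic corticosterone without appreciable adrenal expression.

Separating these routes requires supplying steroids or vehicle to each genotype g. For survival S, define:

R(g) = S(g, steroid) − S(g, vehicle).

Treatment narrows the genotype gap by R(transgenic) − R(wild-type). Harm to controls alone therefore narrows it, and rescue requires R(transgenic) > 0. Because steroids also curb inflammation, an adrenal interpretation additionally requires depleted lipid and deficient corticosterone.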